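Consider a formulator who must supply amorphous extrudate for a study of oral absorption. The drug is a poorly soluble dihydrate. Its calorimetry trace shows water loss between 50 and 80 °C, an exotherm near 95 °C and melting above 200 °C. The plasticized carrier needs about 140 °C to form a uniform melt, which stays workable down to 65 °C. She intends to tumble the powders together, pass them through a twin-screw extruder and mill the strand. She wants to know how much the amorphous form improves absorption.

That comparison requires amorphous material, which her blend may not deliver. The exotherm suggests that the dihydrate becomes briefly disordered on drying, then recrystallizes before the carrier can flow around it.

She should melt polymer and plasticizer alone upstream, cool the melt to a measured 70 °C, and meter in the fully hydrated drug separately, immediately before a 90° kneading block. The disorder then appears inside a melt ready to dissolve it. Because experience with this approach is narrow, she should check for crystals by polarized light microscopy, alongside identically processed anhydrous drug, before measuring absorption.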